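RNA hairpins are meant to reveal a gene's function by silencing it. In fly neurons, however, even a targetless hairpin can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Hairpin-free controls make this look gene-specific.

Likewise, an extra antibiotic gene cluster can raise a bacterium's yield, apparently through dosage. Yet one copy moved to that site can do as well, possibly because the location favours expression. In both cases, introducing something has effects beyond its intended function.

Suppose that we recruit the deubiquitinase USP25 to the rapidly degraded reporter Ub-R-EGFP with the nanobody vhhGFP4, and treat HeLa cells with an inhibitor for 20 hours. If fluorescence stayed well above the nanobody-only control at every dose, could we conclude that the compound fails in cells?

This control omits a whole protein, whereas the drug removes only its activity. Whatever the protein does by being there gets counted as catalysis. Like the targetless hairpin, inhibited USP25 might still produce the signal, so a good compound could be rejected.

That is a suspicion for USP25, but tightly tethered, catalytically dead USP7 stabilizes this reporter almost fully, beyond nanobody alone, possibly by shielding it. Test a dead USP25 fusion. If it is bright, weaken the tether with the single substitution R35Q, and compare active, dead and no enzyme at matched expression. Retest the compound once the active fusion is bright and the dead one dim.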